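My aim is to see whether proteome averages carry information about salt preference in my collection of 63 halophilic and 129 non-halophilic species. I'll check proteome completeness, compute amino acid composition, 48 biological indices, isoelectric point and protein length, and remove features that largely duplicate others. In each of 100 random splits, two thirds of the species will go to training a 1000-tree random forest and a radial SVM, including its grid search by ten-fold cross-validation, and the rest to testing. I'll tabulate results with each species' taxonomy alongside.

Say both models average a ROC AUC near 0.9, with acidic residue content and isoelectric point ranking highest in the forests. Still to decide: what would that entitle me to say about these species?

The obvious reading is that proteome averages carry substantial information about salt preference here. An AUC of 0.9 means that a held-out halophile outscores a held-out non-halophile about nine times in ten. The leading features also make sense, since acidic surfaces help proteins stay soluble in concentrated salt.

Could about 70 features and unequal classes produce that score from nothing? It would take leakage or extraordinary luck. Tuning stays inside the training portion, removing duplicate features doesn't use the labels, and chance AUC remains 0.5 whatever the class ratio. With about 21 halophiles and 43 others per test set, chance scores would have a standard deviation of roughly 0.08. The splits overlap, so they aren't 100 independent tests, but 0.9 is about five standard deviations above chance even for one. Overfitting won't explain it.

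Related species will fall on both sides of a split, so some of the signal may reflect ancestry, and the taxonomy table will show where the successes cluster. That would matter for claims about causation or unfamiliar lineages, but my question concerns this collection.

The straightforward reading holds. Among these 192 species, proteome averages distinguish halophiles from non-halophiles well under two different models, and the forests rely most on acidic residue content and isoelectric point.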